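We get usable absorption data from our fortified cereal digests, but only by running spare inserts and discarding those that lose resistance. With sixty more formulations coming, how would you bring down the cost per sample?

I'd make the digests gentler so you can stop paying for spares. Bile salts, active proteases and high osmolality are the usual culprits. Try centrifuging, then spinning through a 3 kDa filter, which generally preserves TEER at 1:10. A 10 kDa filtrate can leave monolayers leaky despite normal viability. This varies between labs, so run a blank digest and your harshest cereal at 1:2, 1:5, 1:10 and 1:20, at about 300 mOsm/kg, for your full exposure time. Choose the lowest dilution that keeps TEER and viability at 80% of control or better and leaves your nutrient measurable.

Check nutrient recovery too, as the filter can remove protein-bound minerals and micellar vitamins. If yours is lost but tolerates heat, five minutes in boiling water will stop the proteases instead, though you may need more dilution. Should inserts be failing before dosing, look at seeding and handling.

The biggest saving comes from putting fewer formulations on cells. Screen all sixty for soluble or dialysable nutrient, then take perhaps fifteen forward, including a few poor performers, since solubility doesn't always predict absorption.

If uptake answers your question, ordinary plates are much cheaper. For iron, the Glahn assay uses a 15 kDa dialysis membrane on a reusable ring to protect the cells, with ferritin read about 24 hours later. For carotenoids or vitamin D, apply the diluted micellar fraction and extract the cells.

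Where you need transport, use 24-well inserts if sensitivity allows, with one for each of three independent digests and a reference cereal on every plate. Bridge the old and new methods with a few formulations you've already measured, particularly as discarding leaky inserts may have biased those results.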